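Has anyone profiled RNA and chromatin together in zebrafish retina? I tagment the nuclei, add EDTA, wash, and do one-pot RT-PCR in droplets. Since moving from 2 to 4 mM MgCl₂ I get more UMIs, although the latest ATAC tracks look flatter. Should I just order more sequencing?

Flat tracks like these probably arise when magnesium revives carried-over Tn5, which cuts lysed nuclei's DNA, while leftover adapters prime background. Deeper sequencing won't change that proportion. Keep 4 mM, and premix two suppressors at final droplet concentrations: 1 µM decoy duplex that your primers can't amplify, and 0.5 µM adapter-complementary oligo with its 3′ end blocked. The fraction of reads in peaks should largely recover while your UMIs stay high. I can't vouch for fish retina, so check both metrics against additive-free 2 and 4 mM aliquots at matched depth.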